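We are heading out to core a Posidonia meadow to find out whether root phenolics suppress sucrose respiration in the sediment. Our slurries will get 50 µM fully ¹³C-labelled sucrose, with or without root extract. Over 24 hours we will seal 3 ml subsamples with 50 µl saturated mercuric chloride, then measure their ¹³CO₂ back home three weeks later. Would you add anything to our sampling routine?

Yes, freeze an unpoisoned 2 ml partner immediately at every sampling, starting at zero. Even your dose can leave cells active, and respiring just 5 µM sucrose in transit adds 60 µM ¹³C, potentially masking suppression.

Measure labelled sucrose in the partners. Each vial's excess ¹³C, meaning dissolved inorganic carbon times atom fraction above natural, must not exceed twelve times the labelled sucrose lost since zero. Before fitting rates, discard and report vials that overshoot beyond combined measurement error. This catches large failures, though small ones can slip through.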